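To estimate how much hormone a crab releases at molting, physiologists compare storage organs dissected before and afterwards. One hormone is concentrated in small regions that tear away easily, especially near the molt. Incomplete dissection can therefore mimic release, while an evenly spread control peptide hardly changes.

Lipid analysts remove fat by shaking extracts with hexane and aqueous methanol, then discarding the hexane. Phospholipids stay in the methanol, but some ceramide leaves with the fat, increasingly so as water is added. The cleaned extract understates ceramides.

In both procedures, what is left behind is rich in one component, so the retained portion has a different composition from the original.

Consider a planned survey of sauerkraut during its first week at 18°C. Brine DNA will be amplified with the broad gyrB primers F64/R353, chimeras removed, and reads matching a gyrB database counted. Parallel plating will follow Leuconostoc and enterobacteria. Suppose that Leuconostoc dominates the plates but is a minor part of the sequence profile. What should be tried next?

The database match acts as the dissection or the hexane wash. In meat communities, these primers also amplify the paralogue parE, which provides 60–90% of Leuconostocaceae reads. Enterobacteria yield only gyrB and, like the control peptide, would give no warning. If cabbage strains behave similarly, Leuconostoc counts will fall 2.5- to 10-fold, and its takeover will look late or weak. For sauerkraut this is a suspicion to test.

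Unlike torn tissue, rejected reads are easily retrieved. Reassign the original files against both genes, using several genomes per expected species, and calculate parE/(gyrB + parE) for each species. A large share in Leuconostoc would confirm the loss. In that case, express abundance as the species' summed gyrB and parE reads over all reads of either gene, without halving. Check a few brines by species-specific qPCR, which should agree better with the summed profile.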